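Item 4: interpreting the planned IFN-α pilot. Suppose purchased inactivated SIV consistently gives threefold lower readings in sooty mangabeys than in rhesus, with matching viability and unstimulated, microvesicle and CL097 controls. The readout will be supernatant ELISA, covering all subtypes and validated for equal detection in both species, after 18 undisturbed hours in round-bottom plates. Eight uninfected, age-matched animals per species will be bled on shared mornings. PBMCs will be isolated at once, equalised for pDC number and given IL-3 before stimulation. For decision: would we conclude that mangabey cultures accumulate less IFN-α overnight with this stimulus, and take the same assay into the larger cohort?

A threefold gap in an ELISA between two species first makes me wonder whether the antibodies see both equally. Here the assay covers all subtypes and has been validated for equal detection, so neither sequence divergence nor a different subtype mixture is a good explanation. Shared mornings and immediate isolation remove the obvious handling differences, and using uninfected, age-matched animals removes the effects of ongoing SIV infection and age.

The cultures could also differ in how many producing cells they contain or how well those cells last. Equalising pDC number deals with the first, while IL-3 and matching viability make the second unlikely. Total PBMC numbers may differ somewhat after equalisation, but the matching CL097 responses argue against a general handicap in the mangabey wells. Undisturbed round-bottom plates give both species the same opportunity for cell contact. The unstimulated and microvesicle controls address spontaneous release and responses to cellular material in the purchased virus.

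What remains is how each species' cells deal with this particular stimulus. Mangabey pDCs might bind or take up the virions less efficiently, perhaps through differences in CD4, or they might respond later. Their cultures might also consume more of the interferon they release. A single supernatant measurement at 18 hours cannot separate these possibilities, and CL097 would not settle them because it bypasses virion uptake. That would matter if the claim were defective TLR7 signalling, a lower secretion rate or a blunted response in living animals. But the proposed conclusion is only that less IFN-α accumulates overnight with this preparation. Each of those mechanisms would explain that observation while leaving it true.

Eight animals per species is modest, yet a consistent threefold difference across independent animals is a reasonable basis for expanding, and the larger cohort will give a better estimate of its size. Mechanistic experiments would not alter that choice.

Given the supposed result, I would conclude that mangabey cultures accumulate less IFN-α overnight with this stimulus, and take the same assay into the larger cohort unchanged.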